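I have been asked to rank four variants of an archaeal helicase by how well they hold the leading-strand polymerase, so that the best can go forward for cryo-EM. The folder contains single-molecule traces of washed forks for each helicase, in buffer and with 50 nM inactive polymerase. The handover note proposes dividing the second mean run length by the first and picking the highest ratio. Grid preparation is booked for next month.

First I need runs with 50 nM active polymerase for every helicase. The inactive protein might bind and steady the helicase ring without touching the resident enzyme. A wobbly helicase could then earn the highest ratio simply because it benefits most, and I would send the worst candidate for imaging.

My model is L ≈ v/(k₀(c) + k_ex·c), with run length L, speed v and competitor concentration c. The proposed ratio mixes displacement, k_ex, with changes in spontaneous stopping, k₀. Shorter runs with inactive than active enzyme would suggest displacement, while matching gains would suggest stabilization.

I will confirm that the inactive protein lacks exonuclease activity, then see whether it prolongs unwinding by each helicase alone. I will score uninterrupted runs apart from total lengths, dropping bins below the resolution of idle tethers. Restarts with only inactive enzyme free will count as evidence of retention.

I will favor long synthesis times in buffer and little displacement. Refilling a vacated site cannot shorten washed runs, so a ratio of one proves little. Differences near the resolution limit get scored as ties.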